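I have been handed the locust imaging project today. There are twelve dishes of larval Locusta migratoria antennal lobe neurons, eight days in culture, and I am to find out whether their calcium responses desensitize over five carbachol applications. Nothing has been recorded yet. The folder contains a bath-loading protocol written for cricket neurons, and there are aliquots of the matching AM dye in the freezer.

I cannot assume the cricket recipe transfers. Cultured locust neurons rapidly trap and eject several AM dyes, and a disappearing indicator could pass for desensitization, even after baseline correction.

I will start with Cal-520 AM, at 8 µM for 90 minutes at 30 °C. Evidence on which dyes fail is thin, so I will pilot the freezer stock too. Some dishes will get 5 µM calcimycin immediately, and others after a session's wait. That ionophore skips the receptors, so weak late responses would mean changing the loading or shortening the recordings. Only with strong responses at both times will I trust declining peaks.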